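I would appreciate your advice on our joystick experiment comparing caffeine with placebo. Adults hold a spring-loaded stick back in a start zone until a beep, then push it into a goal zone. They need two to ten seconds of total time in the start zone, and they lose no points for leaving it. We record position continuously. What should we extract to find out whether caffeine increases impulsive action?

Extract two main outcomes before the beep: excursions that quickly return to the start without reaching the goal, and excursions that reach it. Counting only goal entries overlooks cancelled pushes, which may be several times more numerous and could expose an otherwise hidden effect. Set jitter thresholds blind to treatment, calculate both rates per trial, and compare treatments at short and long holds defined in advance. Watch the long holds especially. This scoring is borrowed from rats, and caffeine can cause tremor, so inspect the traces for real pushes and measure restlessness separately.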